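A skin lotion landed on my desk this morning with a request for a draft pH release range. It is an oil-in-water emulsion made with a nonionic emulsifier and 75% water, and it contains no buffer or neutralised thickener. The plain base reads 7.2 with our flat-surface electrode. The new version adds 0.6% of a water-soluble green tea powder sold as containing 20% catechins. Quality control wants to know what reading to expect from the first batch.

The pH of a weakly buffered emulsion reflects everything that dissolves in its water, and this label accounts for only a fifth of the powder. The catechins, with pKa values near 8, are very weak acids. The remainder may include a much stronger food acid, because catechins store best near or below pH 4. A calculation from catechins alone could therefore put my range about two units too high.

I first need the concentration in the water. Six grams per kilogram divided by 0.75 is about 8 g/L. At that level, my working expectation for this sort of preparation is a pH in the low 4s. The basis is narrow, as it comes from a single product whose acidification was never confirmed. Our brand may lower the pH much less, so I will do the following before anyone signs off a range.

1. I will get the full specification and look for acidulants, carriers and a stated solution pH.

2. I will dissolve 0.80 g of our lot in 100 mL of production water and measure it. That reading replaces my estimate.

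3. I will prepare the same concentration in distilled water and, if it starts below pH 4.5, titrate it to 4.5 with standard sodium hydroxide. If the base needed exceeds our water's alkalinity, both in meq/L, I expect a pH below 4.5. If it needs less, or starts above 4.5, I expect a higher value.

4. I will confirm on finished lotion beside an extract-free batch. If it separates at 80 °C, I can draw off the water and read it at room temperature. Since water is the continuous phase here, I can also read the lotion directly.

For now, I will tell quality control to plan around pH 4.3, with limits to follow from those measurements.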